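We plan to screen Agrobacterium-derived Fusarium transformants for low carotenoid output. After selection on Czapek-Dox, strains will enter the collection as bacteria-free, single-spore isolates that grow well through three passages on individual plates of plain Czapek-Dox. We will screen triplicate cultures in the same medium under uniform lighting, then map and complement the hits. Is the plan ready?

Light affects carotenoid production, but uniform illumination answers that objection.

A subtler issue is that selection withholds nutrients from a mixed population, where one member's products can conceal another's needs. After co-cultivation, minimal plates can yield mutants that cannot grow on that medium alone, possibly because bacteria and untransformed hyphae feed them. A growth-dependent screen then concentrates these auxotrophs, which masquerade as pigment mutants.

For that to happen, however, something must support the mutant all the way to the screen, whether neighbours or rich medium. Here every admitted strain must grow well three times, alone and unsupplemented. There are no neighbours to feed it, and successive passages dilute any stored nutrients. A strain requiring a supplement would drop out before screening began.

The plan is ready, and its hits need no separate auxotrophy test. Screen the triplicates, map the insertions in reproducibly pale strains, and confirm the responsible genes by complementation.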